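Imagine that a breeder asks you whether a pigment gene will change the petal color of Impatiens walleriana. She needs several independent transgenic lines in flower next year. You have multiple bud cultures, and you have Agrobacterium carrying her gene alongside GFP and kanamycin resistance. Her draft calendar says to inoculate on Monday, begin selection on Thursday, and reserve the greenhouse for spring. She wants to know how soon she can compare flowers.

She may have no flowers to compare unless you move that Thursday. These bud clusters barely transform in the conventional two or three days. Give them six or seven. What stops the bacteria from swamping them meanwhile? You keep them almost dry, which restrains overgrowth for up to ten days. Put ten clusters on filter paper in a 100 mm dish, with about 40 µL of inoculation medium and no agar, in darkness at 24°C. The evidence is slim and specific to this tissue, so compare several durations on her cultivar before booking the greenhouse.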